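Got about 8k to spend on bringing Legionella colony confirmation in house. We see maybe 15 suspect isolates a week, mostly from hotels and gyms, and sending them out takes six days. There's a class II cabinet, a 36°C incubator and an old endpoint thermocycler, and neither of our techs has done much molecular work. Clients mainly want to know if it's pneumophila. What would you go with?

I'd go with cysteine dependence plus latex agglutination. It answers your clients' question for most isolates, uses the cabinet and incubator you have, and takes little training.

Subculture each suspect colony onto BCYE and cysteine-free BCYE at 36°C for at least two days. Test those growing only, or clearly better, on BCYE with a kit covering pneumophila serogroup 1, serogroups 2 to 14 and common other species, such as Oxoid's. The latex takes minutes, so most answers will come in two to three days.

As a rough budget, allow 8 to 15 per isolate for plates, latex and controls, and get quotes. At about 780 isolates a year, consumables are the main expense, offset by the referral fees you save. Buy a few months' stock initially, along with pneumophila, non-pneumophila and non-Legionella control strains.

Run 20 to 30 isolates alongside your current lab before switching, and update your scope if you're accredited. Keep referring cysteine-dependent isolates that are latex negative or ambiguous, since kits miss some species, and freeze positives in case typing is needed. Also refer typical-looking colonies that grow slowly and sparsely without cysteine, as some pneumophila do this and can be latex negative too. How often that happens in building water is unknown, so record them as presumptive until mip PCR or MALDI-MS settles it.

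PCR for mip becomes the better choice if clients need same-day confirmation. Your thermocycler could do it, but gels, contamination control and validation are a lot for two beginners, so I'd leave that for later.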